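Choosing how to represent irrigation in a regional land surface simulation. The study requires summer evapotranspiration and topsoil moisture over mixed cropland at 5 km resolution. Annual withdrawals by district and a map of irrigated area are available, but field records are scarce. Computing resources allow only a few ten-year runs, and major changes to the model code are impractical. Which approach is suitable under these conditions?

Use the model's existing soil moisture deficit scheme on the irrigated fraction of each cell, tuned to the district withdrawals. The scheme supplies plausible timing, while the withdrawals constrain the amount.

- Convert withdrawals to field deliveries by removing nonagricultural use and conveyance losses. Typically 60 to 80% arrives through earthen canals, and 90% or more through pipes or lined canals.
- Keep irrigated land on its own soil column if possible, since wetting the whole cell inflates evapotranspiration.
- Trigger irrigation during the growing season when about half the available root zone water is depleted, and refill toward field capacity.
- Aim for roughly 15 to 30 mm per event for sprinklers and 50 to 100 mm for surface irrigation, applied over several hours.

Tune the trigger on a few representative cells for a wet and a dry summer, which costs little. Agreement with annual deliveries within 10 to 20% is reasonable.

If the model has no scheme, or supply is tightly rationed, prescribe the water instead. Distribute each year's deliveries using an offline FAO-56 crop water balance and add them to precipitation as discrete events, staggered among cells. This preserves the totals without code changes, although it mimics sprinklers and may wet rainfed tiles too. Avoid spreading water across every time step, which exaggerates canopy evaporation and removes the drying cycles. It can also leave the topsoil drier on average for the same total. That may not hold in every model, so compare both schedules on your test cells. Where drip or flooding dominates, bypass the canopy if that option exists. Paddy rice needs a ponded or saturated treatment.

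Spend the full runs on an unirrigated control, the best estimate, and one or two variants changing event frequency and delivered volume. Topsoil moisture is particularly sensitive to frequency. Spin up the irrigated cases for two or three years with irrigation on, and evaluate against thermal satellite evapotranspiration and satellite soil moisture, since the withdrawals are no longer an independent test. Check first that summer leaf area on irrigated tiles reflects a green crop, or the added water will not be transpired.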